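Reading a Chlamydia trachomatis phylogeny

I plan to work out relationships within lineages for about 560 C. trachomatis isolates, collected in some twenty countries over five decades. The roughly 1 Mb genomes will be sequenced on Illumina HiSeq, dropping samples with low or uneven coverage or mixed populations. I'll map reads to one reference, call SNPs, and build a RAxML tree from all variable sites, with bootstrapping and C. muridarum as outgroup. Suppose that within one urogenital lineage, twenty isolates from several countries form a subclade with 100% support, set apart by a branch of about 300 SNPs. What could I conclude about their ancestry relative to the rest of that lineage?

A branch of 300 SNPs suggests long, shared descent if those variants arose independently and were inherited vertically. However, C. trachomatis recombines readily during mixed infections, and removing currently mixed samples does not remove past imports.

The possible effect is large enough to explain the whole branch. Major lineages differ by thousands of SNPs, so roughly tens of kilobases from another lineage could deliver 300 at once, and less would suffice around the highly variable ompA gene. Within a lineage, that can overwhelm the mutational signal. Separate recipients of similar DNA could be grouped together, while a single import could make a young clone look ancient. Bootstrapping resamples sites as though they were independent, so either case can earn 100% support. The outgroup offers no protection.

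The tree alone therefore establishes shared variants, but neither a distinct clonal ancestry nor a long separation. The branch's SNPs should be plotted along the genome, and the lineage's tree rebuilt from a whole-genome alignment with recombination masked, using Gubbins or ClonalFrameML. Dense blocks matching another lineage would indicate import, a likely contributor here. If the twenty still group on dispersed SNPs, common descent is supported, with only the remaining branch length reflecting time.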